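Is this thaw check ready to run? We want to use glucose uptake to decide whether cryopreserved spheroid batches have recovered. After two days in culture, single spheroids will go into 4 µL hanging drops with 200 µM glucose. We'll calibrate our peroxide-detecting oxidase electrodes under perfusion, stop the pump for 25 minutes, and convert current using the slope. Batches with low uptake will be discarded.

Best answer: Look at what else changes when the pump stops. You lose the process that removes the substance your detector responds to. Any readout based on a continuously generated product can run high once that product is no longer carried off.

Your electrodes respond to hydrogen peroxide made from glucose, and in a still drop it can take hours to clear. Current may hold steady or even climb as glucose disappears, so you could throw away healthy batches.

Peroxide buildup can invalidate a flow calibration, though some rigs show little of it, so do a pilot first. Use your exact volume, concentration and timing, with an enzyme-free, hydrogel-coated electrode in every drop and some drops left without tissue. If that electrode gives only a small fraction of the glucose signal, and the empty drops read correctly allowing for evaporation, keep your protocol.

If peroxide is substantial, record for hours, correct for evaporation, and fit a model containing both glucose and peroxide. Identify the peroxide exponent from a stopped-flow run on peroxide alone. The other exponent, less the enzyme's share, gives the uptake constant on which to judge batches.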